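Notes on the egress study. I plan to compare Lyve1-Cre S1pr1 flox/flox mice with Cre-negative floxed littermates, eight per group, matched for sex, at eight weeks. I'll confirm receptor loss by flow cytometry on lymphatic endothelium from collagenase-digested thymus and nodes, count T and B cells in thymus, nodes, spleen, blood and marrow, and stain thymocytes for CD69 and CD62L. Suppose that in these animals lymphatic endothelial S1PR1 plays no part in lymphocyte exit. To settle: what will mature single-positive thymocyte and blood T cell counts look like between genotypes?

A conditional knockout isolates a tissue's contribution only if the driver has stayed silent in every other relevant lineage throughout development. The approach works best with tightly restricted markers, because Cre excision is permanent and inherited by all daughter cells. Lyve1 is a useful marker of adult lymphatics, but it lacks that restricted history. It is also expressed in embryonic blood vessels, including haemogenic endothelium, and constitutive Lyve1-Cre recombines in a substantial share of blood cells, including lymphocytes.

That matters particularly for S1pr1, since mature thymocytes need their own S1PR1 to leave the thymus. A T cell descended from a recombined ancestor will be retained even though it no longer expresses Lyve1. Deletion in a few percent of precursors might barely affect blood counts, but the likely fraction is roughly tens of percent or more. Deleted cells also accumulate while intact cells leave, magnifying the thymic effect. Escapees and peripheral expansion may soften the fall in blood counts, but will not clear that backlog.

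Confirming receptor loss on lymphatic endothelium cannot detect this problem, and Cre-negative littermates do not control for it. The resulting phenotype would look like evidence for an endothelial role in egress.

Even with no such role, the Cre-positive mice should therefore have more mature CD4 and CD8 single-positive thymocytes and fewer blood T cells, with the size of the difference depending on mosaicism. The retained cells should be CD62L-high, with incomplete loss of surface CD69 because S1PR1 normally opposes it, so a strict CD69-negative gate could undercount them. S1PR1 protein and the deleted allele should be measured in sorted mature thymocytes, since circulating T cells are selected for having escaped deletion. Reciprocal marrow chimeras would establish the cause: the defect should follow mutant marrow into wild-type hosts, while wild-type marrow in mutant hosts should give normal egress.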